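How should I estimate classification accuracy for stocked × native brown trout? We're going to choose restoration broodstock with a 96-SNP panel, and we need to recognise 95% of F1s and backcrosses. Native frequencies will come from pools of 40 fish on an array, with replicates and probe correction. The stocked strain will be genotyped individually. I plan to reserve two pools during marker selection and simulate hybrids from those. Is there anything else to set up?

Add a comparison with individual genotypes. In Atlantic salmon, pooling one population on an array raises Fst by roughly 15% across the genome and 6% at markers picked for divergence. That happens even with replicates, probe correction and r² above 0.99 against true frequencies, and reserved pools are affected too. Whether trout behave similarly isn't established, but if they do, your simulated hybrids may be easier to classify than real ones.

Type every fish from one or two pools at your 96 SNPs. Calculate Fst against the same stocked sample twice, using pooled frequencies and then individual genotypes. If the pooled figure is no higher, simulate from your frequencies as they are. If it is higher, or you can't do the comparison, the first thing to try is the following precaution, though neither it nor its target has been validated against real accuracy.

1. Change native frequencies of 0 and 1 to 0.025 and 0.975. If you have individual data, use the true frequencies of alleles that the pools scored as absent to guide those limits. Leave the stocked strain alone.
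2. For every native frequency f, including intermediate ones, sample from Beta(kf, k(1 − f)) with k = 200. Retain the first value that is closer than f to the stocked frequency.
3. Simulate both parental populations and confirm that panel Fst has dropped. Aim for at least your measured gap, or about 7% if you have none. Reduce k to push it further.
4. Simulate and classify hybrids from both the original and the shifted frequencies.

Whatever the comparison shows, also simulate with populations that had no role in picking the SNPs, as selection bias is a separate issue.

Use the panel if it reaches 95% throughout. If it gets there only without the shift, genotype the parental samples individually and reassess it before choosing any broodstock.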